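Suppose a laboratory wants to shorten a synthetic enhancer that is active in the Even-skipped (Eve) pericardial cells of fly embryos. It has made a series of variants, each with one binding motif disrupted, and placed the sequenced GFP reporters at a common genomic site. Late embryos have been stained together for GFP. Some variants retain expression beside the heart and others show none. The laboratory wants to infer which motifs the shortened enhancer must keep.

Start with what produces a green cell. Let C equal 1 when the target cells are present with their normal identity, and 0 otherwise. Let A equal 1 when the variant can drive detectable expression in such cells. With a working stain, the target-cell signal is, in simplified form,

G = C × A.

Calling a motif required means claiming that its disruption makes A zero. However, G = 0 implies A = 0 only when C = 1. When C = 0, either value of A fits.

Sequencing establishes the construct, a common site controls position effects, and expressing variants establish C only for their own lines. Additional embryos merely measure the same product again. C therefore needs its own measurement in each dark line, which leads to this procedure.

1. Co-stain endogenous Eve and GFP in separate channels, using about ten stage-matched embryos per variant alongside the parent line.

2. Locate the pericardial cells anatomically, since Eve also marks certain neurons and dorsal muscles. Image their full depth, judging cell number and marker intensity against the parent.

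3. Solve for A where possible. GFP in Eve-positive pericardial cells gives A = 1, so that motif is individually dispensable. Normal Eve without GFP gives A = 0, supporting a requirement at this stage. With neither signal, A is undetermined and the variant is inconclusive.

4. Test whether an apparent C = 0 is technical. Eve in the same embryo's nerve cord argues that staining succeeded, while no Eve anywhere requires a repeat. Pursue local absence with another marker, a nuclear stain and an independent insertion, because it establishes neither death nor its cause.

5. Tabulate active, inactive and inconclusive variants with embryo counts, retaining all variants in the denominator of any active fraction.

Only dark variants with normal Eve should put a motif on the required list. Motifs from inconclusive variants remain undecided. Otherwise, a change in the embryo's cells could be mistaken for a rule of enhancer design.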